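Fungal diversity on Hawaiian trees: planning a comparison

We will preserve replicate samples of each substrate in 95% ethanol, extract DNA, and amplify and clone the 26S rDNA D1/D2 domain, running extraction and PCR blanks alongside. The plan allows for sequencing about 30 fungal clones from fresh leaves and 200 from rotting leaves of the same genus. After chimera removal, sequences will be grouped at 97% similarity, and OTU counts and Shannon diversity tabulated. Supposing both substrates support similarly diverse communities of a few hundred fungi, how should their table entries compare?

The rotting leaves will appear considerably more diverse, with several times as many OTUs and a higher Shannon index, even though the two communities are similarly diverse. The difference will come from sequencing nearly seven times as many clones.

Unequal effort would matter little if both libraries were large enough to capture most of the fungi present. Here, 30 clones are being drawn from a few hundred taxa, so most new clones will add a new OTU, and the count will mainly reflect when sequencing stopped. The fresh-leaf library cannot contain more than 30 OTUs, and its Shannon index cannot exceed ln 30, or about 3.4. For 200 clones, the ceilings are 200 OTUs and about 5.3.

As a rough illustration, suppose each substrate holds 300 equally abundant fungi. Thirty clones would yield about 29 OTUs and a Shannon index near 3.3, whereas 200 would yield about 146 OTUs and an index near 4.9. Real communities have dominant members, which would lower both sets of values and narrow the gap, but the larger library would still be expected to score higher. Blanks, chimera removal and a shared similarity threshold do not correct this bias.

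The best remedy is to divide the same budget evenly, at about 115 clones per substrate, spread equally across replicates. If the allocation is fixed, repeatedly subsample the rotting-leaf library to the number of usable fresh-leaf sequences and compare OTU counts and Shannon values at that depth. The entries should then be similar, although a comparison at 30 clones could also miss a real difference. Richness estimators such as Chao1 will be too unstable at that depth to rescue it.

The table should list clone numbers and rarefied values beside the raw figures, accompanied by rarefaction curves. The raw entries should not be read as evidence that decay increases fungal diversity.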